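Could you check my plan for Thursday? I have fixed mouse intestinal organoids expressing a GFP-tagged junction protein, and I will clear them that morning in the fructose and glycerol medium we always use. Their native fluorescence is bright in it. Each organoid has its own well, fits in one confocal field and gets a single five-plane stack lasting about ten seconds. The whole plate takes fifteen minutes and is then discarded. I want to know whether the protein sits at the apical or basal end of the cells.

Go ahead with your usual medium. When cleared tissue is imaged for days or scanned repeatedly, GFP bleaches and fades enough to make later images look less labeled, and adding 1% (w/w) EDTP (Quadrol) helps. Your organoids each get one brief stack within a fifteen-minute session, so there is no prolonged exposure or wait to protect against.

Choose planes through the lumen, keep the laser power modest and avoid saturating the detector. Subtract background, then draw intensity profiles from the lumen to the outer surface. You can read the protein's position directly from those profiles.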